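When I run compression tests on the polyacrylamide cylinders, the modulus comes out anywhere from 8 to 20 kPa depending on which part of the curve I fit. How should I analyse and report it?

Fit one fixed, low-strain window for every sample, typically 5 to 15%. The spread is expected, because incomplete contact flattens the start of the curve and the gel stiffens at larger compressions.

1. Calculate engineering stress and strain from each cylinder's swollen dimensions.
2. Define contact consistently, using a small preload or extrapolating the linear region to zero stress. If the toe extends into your window, recast with flatter ends.
3. Check by plotting compressive stress against (1/λ² − λ), where λ is current height over initial height. This neo-Hookean plot should be straight to roughly 30% strain, and three times its slope gives Young's modulus, usually somewhat below your linear fit.
4. Report the mean and standard deviation, sample number, window, strain rate, dimensions, swelling medium and platen lubrication, with a representative curve.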